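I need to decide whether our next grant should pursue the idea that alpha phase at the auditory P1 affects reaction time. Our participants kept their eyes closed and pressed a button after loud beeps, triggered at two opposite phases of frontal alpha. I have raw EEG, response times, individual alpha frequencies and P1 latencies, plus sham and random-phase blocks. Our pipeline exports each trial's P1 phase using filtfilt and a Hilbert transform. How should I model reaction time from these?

Replace the exported phases before fitting anything. Filtfilt uses future samples, so later evoked activity can pull both conditions toward one phase at P1, even when onset phases are correct. You could lose most of your contrast, or find an association simply because evoked amplitude relates to response speed.

For each trial, cut a raw segment ending at that person's P1 latency. Take its Fourier transform, remove negative frequencies and double positive ones. Multiply by the complex response of a causal filter passing 0.75 to 1.25 times their alpha frequency, transform back, and keep the endpoint's angle. Verify targeting with segments ending at onset, and never reject trials because their exported P1 phases look wrong.

Then regress reaction time on the sine and cosine of causal phase, allowing for participant differences, and test both terms jointly. Since the filter lags, any effect mainly concerns the rhythm preceding the beep.

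Leakage is hard to distinguish from true resetting. To see whether it suffices, add your mean random-phase response to sham trials and compare both pipelines.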